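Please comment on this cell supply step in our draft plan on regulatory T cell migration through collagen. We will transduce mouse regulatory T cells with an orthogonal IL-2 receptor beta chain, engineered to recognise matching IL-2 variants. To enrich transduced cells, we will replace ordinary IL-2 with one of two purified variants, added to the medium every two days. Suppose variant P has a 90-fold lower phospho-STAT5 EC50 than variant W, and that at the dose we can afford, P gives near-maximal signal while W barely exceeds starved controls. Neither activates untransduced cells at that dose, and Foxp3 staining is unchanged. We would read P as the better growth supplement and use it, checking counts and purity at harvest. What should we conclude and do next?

P looks like the natural choice, but phospho-STAT5 is a snapshot and growth depends on signalling across two days, so let's see whether anything could reverse the order.

A cytokine that binds its receptor also gets internalised and destroyed. P could therefore disappear faster between feeds, and a weaker variant can sometimes support more growth by lasting longer. For that to favour W, though, W has to deliver a useful signal while it lasts. At the dose you can afford, it barely exceeds starvation before depletion has even become an issue. A faint, sustained signal might support some survival, but nothing here suggests it would beat a near-maximal stimulus renewed at every feed.

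Then there's CD25. These variants generally retain binding to it, and regulatory T cells carry plenty, so untransduced cells could soak up some P without responding. But that could affect W too, and the sink should shrink as those cells lose IL-2 support. Any serious shortfall would appear in your harvest counts.

Might P's potency keep the unwanted cells growing? You've found no activation of untransduced cells at the working dose, and regulatory T cells make very little IL-2 with which to feed their neighbours. Your purity check covers what remains of that risk. Loss of identity also seems unlikely, since STAT5 supports Foxp3 expression and your staining is unchanged.

The last thing I'd wonder about is whether strong IL-2 signalling alters motility in collagen. It could, but ordinary IL-2 expansion drives the same pathway, and you're using this step to supply cells. With the migration conditions all drawing on cells grown in P, that history is shared and doesn't confound their comparison.

So I'm fairly confident that P is the better supplement at your dose, although the 90-fold potency difference doesn't translate into any particular gain in yield. Go ahead with P every two days, and check counts and purity at harvest as drafted.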